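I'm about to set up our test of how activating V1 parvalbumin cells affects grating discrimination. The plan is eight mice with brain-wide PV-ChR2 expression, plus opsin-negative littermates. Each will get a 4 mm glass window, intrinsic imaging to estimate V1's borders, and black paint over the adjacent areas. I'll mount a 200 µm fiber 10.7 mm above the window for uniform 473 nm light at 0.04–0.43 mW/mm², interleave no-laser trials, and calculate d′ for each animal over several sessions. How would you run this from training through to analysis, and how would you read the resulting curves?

With opsin throughout the brain, your spatial specificity comes from the mask, so could enough light cross the paint to matter? Even 1% transmission at your highest setting would give about 0.004 mW/mm², a tenth of your lowest dose. An opaque coat is therefore adequate, and you can confirm it on a painted coverslip while calibrating power.

I'd train go/no-go discrimination until d′ stays above 2, shield the eyes from the laser, and then randomize intensities and no-laser trials equally across gratings. Keep illumination matched to the stimulus period, treat littermates identically, and exclude disengaged stretches by a preset rule.

For each mouse and intensity, calculate z(hits) − z(false alarms), correcting rates of zero or one, and calculate criterion too. Plot the change from no-laser trials and bootstrap by mouse.

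With flat littermate curves, a rise means better discrimination, a fall means impairment, and a hump means mild inhibition helps while stronger inhibition hurts. A criterion shift alone means altered willingness to lick. Run it as planned, and attribute those effects to PV activation in V1.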